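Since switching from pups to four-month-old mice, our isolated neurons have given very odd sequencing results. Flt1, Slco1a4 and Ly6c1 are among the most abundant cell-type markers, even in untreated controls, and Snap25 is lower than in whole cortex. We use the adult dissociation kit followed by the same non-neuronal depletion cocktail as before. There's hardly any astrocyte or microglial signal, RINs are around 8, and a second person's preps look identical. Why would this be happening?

You are almost certainly enriching endothelial cells, which express all three markers. Negative selection keeps whatever the cocktail misses, and two things probably combine here.

1. The cocktail is missing adult endothelium. Check its validated age range, though even an adult version may leave some. After the cocktail step (80 µl cells plus 20 µl cocktail), add 10 µl of CD31 MicroBeads with the 20 µl of anti-biotin beads. Incubate for 12 minutes at 2 to 8°C, then run the column. The cocktail alone works in some labs and the beads' benefit is uncertain, so test and titrate them.

2. Few neurons are surviving. Adult neurons shear during dissociation and are lost with the debris, while endothelial cells survive and give good RINs. Gentler trituration helps somewhat, but removing endothelium may leave very little. Yields vary widely, so measure your RNA and use low-input libraries if needed.

To see which dominates, split one prep and deplete with and without CD31 beads. Count live cells and run qPCR for Cldn5, Flt1, Snap25 and Rbfox3 on the input and both flow-throughs, alongside whole cortex. Include Pdgfrb and Olig2, since pericytes or oligodendrocytes may take over next. For oligodendrocytes, try anti-O4 depletion before the cocktail. If neuronal markers become enriched at a usable yield, keep the extra beads. If hardly any cells remain, move to NeuN-sorted nuclei from frozen cortex, which are more dependable at this age.

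Hold further sequencing until a prep passes that check, and don't interpret the existing libraries as neuronal, because computational correction won't rescue contamination this heavy.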